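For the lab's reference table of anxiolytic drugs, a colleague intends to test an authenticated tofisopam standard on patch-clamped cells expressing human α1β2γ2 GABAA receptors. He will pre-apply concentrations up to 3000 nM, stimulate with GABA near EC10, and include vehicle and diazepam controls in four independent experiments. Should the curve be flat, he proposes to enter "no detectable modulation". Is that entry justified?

A flat curve arises whenever the GABA current with a compound matches the current with vehicle across the tested range. It describes the net response under those conditions. For some benzodiazepines bearing a halogen at the 4′ position of the phenyl ring, this leaves something out: they appear silent at α1β2γ2 receptors but depress the current when flumazenil is included. An unfamiliar compound with a flat response therefore normally earns a second curve in 3000 nM flumazenil, read against the GABA-plus-flumazenil baseline.

Here, however, the compound is tofisopam. It has a different ring system from diazepam and carries no halogen. More decisively, it is already known to stay flat at this very receptor whether or not flumazenil is present. The extra curve would ask a question that has been answered.

His design covers what remains. Pre-application gives the drug time to act, vehicle supplies the reference, and diazepam shows that the cells can reveal modulation. He should proceed and, given a flat curve, enter "no detectable modulation at α1β2γ2 up to 3000 nM" with his assay conditions.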